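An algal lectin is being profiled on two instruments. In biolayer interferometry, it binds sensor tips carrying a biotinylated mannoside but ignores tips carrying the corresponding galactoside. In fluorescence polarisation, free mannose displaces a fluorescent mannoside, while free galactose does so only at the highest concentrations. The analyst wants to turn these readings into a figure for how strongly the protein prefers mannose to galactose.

Consider what generates each signal. Let site A hold the fluorescent reporter R, and let an independent site B bury a sugar's anomeric hydroxyl. Free galactose at concentration S has dissociation constants KA and KB, so the amount bound per protein is

S/(KA + S) + S/(KB + S).

On the tips, a linker replaces that hydroxyl, which removes binding at B. In polarisation, only displacement from A counts. Neglecting depletion, half-inhibition occurs at

IC50 = KA(1 + [R]/KR),

where KR is the reporter's dissociation constant. Neither signal depends on KB. Galactose could therefore bind as tightly as mannose without changing either reading. How many lectins have such a site is unknown.

We thus need a signal from free sugar at any site, which isothermal titration calorimetry supplies. For each sugar, make twenty 2 µL injections at 20–50 mM into 50 µM protein in matched buffer, adjusting to approach saturation. Subtract dilution heats, fit Kd, and recheck flat traces at another temperature. Report Kd(galactose)/Kd(mannose). A far larger IC50 ratio suggests B exists, and galactose binding should then persist with mannose saturating cell and syringe.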